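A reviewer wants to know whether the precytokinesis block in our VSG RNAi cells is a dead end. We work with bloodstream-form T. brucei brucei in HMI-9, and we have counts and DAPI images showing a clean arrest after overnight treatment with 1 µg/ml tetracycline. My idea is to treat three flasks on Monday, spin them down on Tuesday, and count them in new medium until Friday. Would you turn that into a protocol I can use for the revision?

The usual approach is to wash out the routine dose, but that dose is around 500 times what a VSG arrest needs. Even slight carryover could prolong silencing and lead you to underestimate recovery. Settling the inducer and its concentration therefore matters most.

1. Switch to doxycycline, with 0.3 ng/ml as your first guess. Tetracycline sounds easier to remove because it is less stable and binds the repressor more weakly. However, it takes about 2 ng/ml and is said to give more erratic arrest, while minimal doxycycline still allows recovery.
2. In medium made with tetracycline-free serum, compare 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml with your current treatment. Adopt the lowest dose that reproduces full arrest in every repeat. Include the bottom doses, since a concentration that works may still be excessive.
3. Give that dose to cells at about 3×10^5 per ml for 12 hours. Spin them down, wash in 20 ml of medium, and resuspend without inducer, maintaining selection.
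4. Immediately plate tenfold dilutions of these cells and of washed, uninduced controls. Once wells can be scored, calculate cloning efficiency as −ln(fraction of empty wells) divided by cells plated per well. Recovery may be confined to a small minority, which flask counts cannot distinguish from all the cells restarting late.
5. Measure density and VSG mRNA for three days or longer. Allow about a day for growth to resume and two to three for the transcript to normalise.
6. Challenge the recovered cultures with 1 µg/ml tetracycline. They should stop like the original line. If they keep dividing, suspect RNAi escape.

These doses and times come from a single line and pulse length, so your clone needs its own titration. Doxycycline's consistency advantage has not been quantified, and high doses have not been shown to defeat washout. You can check the latter by washing a routinely induced flask in parallel.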